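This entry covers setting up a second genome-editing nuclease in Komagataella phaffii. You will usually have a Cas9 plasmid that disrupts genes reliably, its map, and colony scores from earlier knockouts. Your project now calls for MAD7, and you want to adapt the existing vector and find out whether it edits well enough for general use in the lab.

1. Replace the SV40 nuclear localization signal (NLS) with one C-terminal NLS from the yeast's Set7 protein, fused to human-codon MAD7. SV40 serves Cas9 well, but keeping it can cut MAD7 editing more than tenfold.
2. Build SV40 counterparts, ideally pairing both signals with several coding sequences. The choices interact, and evidence for Set7 is narrow. Do not rely on host codon optimization, which can abolish editing.
3. Use the developer's E. coli guide scaffold between ribozymes, since it may outperform the yeast version.
4. Try at least two 21-nucleotide spacers beside protospacer adjacent motifs starting with three thymines, because some guides fail entirely.
5. Target GUT1 and score 40–70 random transformants per construct, since poor glycerol growth reveals disruption. Count transformants too, as scarcity may indicate toxicity.
6. Retest the winner elsewhere, because efficiency varies by locus. At frequency p, screening ln(0.05)/ln(1−p) colonies gives a 95% chance of a hit.
7. Sequence candidates, because roughly a third of edits may preserve the reading frame.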